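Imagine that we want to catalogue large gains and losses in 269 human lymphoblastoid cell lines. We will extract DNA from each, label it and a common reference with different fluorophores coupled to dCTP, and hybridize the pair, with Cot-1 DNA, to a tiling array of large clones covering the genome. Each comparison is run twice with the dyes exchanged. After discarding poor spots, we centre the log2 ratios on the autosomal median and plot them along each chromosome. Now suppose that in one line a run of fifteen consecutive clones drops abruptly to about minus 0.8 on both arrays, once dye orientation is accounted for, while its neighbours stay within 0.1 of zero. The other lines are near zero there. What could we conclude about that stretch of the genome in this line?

I am following DNA from a cell population through extraction, labelling and hybridization to a ratio. A log2 value of minus 0.8 means about 0.57 times the reference signal. One copy instead of two would ideally give minus 1, but background and repeats incompletely blocked by Cot-1 pull that towards zero. Losing both copies throughout the culture should give a much deeper drop.

Could the sequence be present in the cells but lost along the way? Uneven extraction or labelling can follow base composition and chromatin state, and an extraction bias would survive the dye swap. It would, however, have to remove about 40% of the signal across fifteen consecutive clones while sparing their neighbours, in just one line. Such biases usually produce shallow waves at many sites. The dye swap excludes a simple fluorophore effect, a blemish would hardly repeat on two arrays, and median centring shifts all clones together. Poor clones or a gain in the reference would show up in the other lines too.

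Going back to the source, I should ask whether the change belongs to the donor. Lymphoblastoid lines can acquire deletions in culture, and their B cell ancestors delete DNA when rearranging immunoglobulin genes, so I would check the position against those loci. Either origin would still be a real loss in this line, and would matter only for calling it inherited.

I would conclude that this line carries a deletion of that stretch, most likely of one of two copies in most or all cells. It spans roughly one to two megabases, assuming typical tiled large clones, with boundaries near the transitions at either end. I would enter it in the catalogue as a single-copy loss. Establishing that the donor carries it constitutionally would require uncultured DNA or evidence from relatives.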